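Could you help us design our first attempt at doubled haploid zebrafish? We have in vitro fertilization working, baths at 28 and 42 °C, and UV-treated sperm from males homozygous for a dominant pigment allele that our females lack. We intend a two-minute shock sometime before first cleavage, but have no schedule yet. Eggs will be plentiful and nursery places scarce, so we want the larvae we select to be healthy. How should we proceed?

Stray paternal inheritance is what most newcomers fear, and your pigment marker will expose it.

The open choice is when to stress something that passes through several states in minutes. It's tempting to settle such choices with the quickest sign of success, but producing a change and surviving it well are different things, and may favour different moments.

For you, the quick sign would be stalled cleavage. Maximizing it, or copying the customary 13 or 22 minutes, could spend your nursery places on correctly doubled but damaged fish.

Begin with 18 minutes after fertilization. For reasons still unknown, heat is least harmful in a slot about two minutes wide, after the pronuclei merge and ahead of the first prophase. Find it locally by staining DNA and tubulin in unshocked embryos collected every two minutes from 10 to 30. Test starts at the same spacing around that stage in several clutches, including the customary times. Keep embryos exactly one division behind controls, whether they paused at one cell or two. Choose the start by normal shape at one day and swim bladders at five to seven, bearing in mind that better adult survival hasn't been shown.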